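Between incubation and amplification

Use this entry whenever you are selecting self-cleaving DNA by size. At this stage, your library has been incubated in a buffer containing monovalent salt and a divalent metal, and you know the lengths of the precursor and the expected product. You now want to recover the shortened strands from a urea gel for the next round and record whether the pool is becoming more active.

Never simply add dye and load. Carried-over salt lets some uncut guanine-rich strands fold in urea, run with the product, and take over the selection.

1. Prepare the gel first, so that heated samples never wait.
2. Add twice as much EDTA as divalent metal. This stops the reaction and protects the RNA linkage during heating.
3. Precipitate with ethanol and wash with 70% ethanol. Sodium alone can support folding, and EDTA does not remove it.
4. Resuspend in 7 M urea with EDTA. Add no salt, because potassium, lithium and ammonium also promote folding.
5. Heat for five minutes at 90 °C and load immediately. Timing matters most, as folds can re-form within minutes and may survive a warm gel.
6. Verify any new band, since growth over rounds also fits folding and nobody knows how common that is. Look for both fragments, then elute the band, heat it without salt, and promptly rerun it beside markers. Intact strands return to full length.
7. If intact strands dominate, restart from an early pool using these steps, because later pools may have lost their catalysts.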